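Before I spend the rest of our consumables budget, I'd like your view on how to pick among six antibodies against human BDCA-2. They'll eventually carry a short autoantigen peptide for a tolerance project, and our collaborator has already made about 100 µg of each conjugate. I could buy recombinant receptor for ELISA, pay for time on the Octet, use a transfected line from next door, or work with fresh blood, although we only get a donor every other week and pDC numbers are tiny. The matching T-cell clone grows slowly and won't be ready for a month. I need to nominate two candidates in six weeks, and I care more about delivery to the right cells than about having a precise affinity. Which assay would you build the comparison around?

I'd build it around flow cytometric uptake of the actual conjugates, ranking on the transfectant and letting fresh blood decide the winners.

- In weeks one and two, titrate all six on transfected and parental cells at about 0.01 to 10 µg/ml. Compare uptake at 37°C and on ice at 30 minutes, two hours and four hours. Label roughly 25 µg of each with Alexa Fluor 488, check that dye ratios are similar, and quench surface signal with an anti-dye antibody.
- Test the best three or four on PBMCs from two donors, with Fc block and an isotype control carrying the same peptide at similar loading. Ask your collaborator for this now, since some short peptides bind cells themselves and a bare isotype would miss that. Two million cells per tube should contain a few thousand pDCs without purification. Gate on lineage-negative, HLA-DR-positive cells expressing CD123 and CD304, since BDCA-2 staining may compete.
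- In weeks five and six, test presentation if the clone is ready, using an HLA-matched donor and free peptide as a positive control. Reserve 30 µg of each conjugate now.

Nominate the two with the best pDC uptake relative to monocytes, B cells and conventional DCs. If labelling costs too much material, follow surface loss with a secondary, though this also counts dissociation.

Your peptide may be fine, but if the isotype conjugate stains, preincubate with 15 µM free peptide for 15 minutes. If that reduces staining, consider a longer peptide or antigen fusion for your winners.

I'd skip the ELISA and use the Octet only if you need two distinct epitopes. Spend the money on flow reagents and donor HLA typing.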